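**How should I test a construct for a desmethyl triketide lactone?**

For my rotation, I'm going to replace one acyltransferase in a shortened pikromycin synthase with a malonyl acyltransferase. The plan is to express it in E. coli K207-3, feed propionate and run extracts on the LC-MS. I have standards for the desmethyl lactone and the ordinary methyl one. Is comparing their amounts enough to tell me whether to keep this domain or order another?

**Best answer**

You also need to give the cells more malonyl-CoA. In propionate-fed K207-3, its supply limits the lactone you want. A usable domain can give twenty to thirty times more methyl than desmethyl product, or no detectable product, depending on where you put it. Feeding malonate to cells equipped to import and activate it can reverse the ratio, with a swing of over a hundredfold.

1. Integrate matC, the importer, and matB, the malonyl-CoA ligase, from Rhizobium trifolii. Put them under lacUV5, downstream of ompW in K207-3, and introduce your synthase.
2. Leave the cell's own malonyl-CoA synthesis alone. There is no need to delete bioH or withhold biotin, and propionyl-CoA carboxylase requires biotin to supply your other modules.
3. Dilute overnight cultures 1:100 into six flasks of EZ-rich medium, and grow them at 37 °C to an OD600 of about 0.6.
4. Cool them to 18 °C and add 0.1 mM IPTG and 20 mM propionate. Give three flasks 20 mM disodium malonate at neutral pH as well. If you lack room for both sets, run the malonate set.
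5. Shake for six days, then quantify both lactones. Record their titres and molar ratio with the host and feed. Desmethyl titre can rise more than tenfold, but plan your calibration for only about 1 mg/L.

The comparison shows how your particular domain responds. If malonate raises both the desmethyl titre and its share, keep feeding it. If the only change is less methyl lactone, examine growth and methylmalonyl-CoA supply. If nothing changes, measure malonyl-CoA by LC-MS or with the RppA reporter. A rise sends you to the enzyme, while no rise means adjusting MatBC expression or the malonate dose.

Hold off ordering another domain until you have seen this one with MatBC and malonate.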